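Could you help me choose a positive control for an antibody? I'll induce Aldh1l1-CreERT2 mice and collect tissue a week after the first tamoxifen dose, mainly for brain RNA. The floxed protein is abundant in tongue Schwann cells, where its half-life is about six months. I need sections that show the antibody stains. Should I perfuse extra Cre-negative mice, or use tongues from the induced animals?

Borrowing another tissue from a cell-specific knockout gives me pause, because identity markers often turn up in additional lineages. In cold-exposed brown fat, the macrophage marker F4/80 also picks out dendritic cells, probably inflating estimates of macrophage division.

Your driver has a similar reach. Tongue Schwann cells can express Aldh1l1, and induction can lower a floxed protein in tongue nerves. But the stain fades only once existing protein has had time to decay. With a six-month half-life, about 97% would remain after a week, even if every Schwann cell stopped making it on the first day. These nerves will hold plenty of antigen, whatever has happened to their DNA. Use the tongues you will already have, and stain them as usual.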